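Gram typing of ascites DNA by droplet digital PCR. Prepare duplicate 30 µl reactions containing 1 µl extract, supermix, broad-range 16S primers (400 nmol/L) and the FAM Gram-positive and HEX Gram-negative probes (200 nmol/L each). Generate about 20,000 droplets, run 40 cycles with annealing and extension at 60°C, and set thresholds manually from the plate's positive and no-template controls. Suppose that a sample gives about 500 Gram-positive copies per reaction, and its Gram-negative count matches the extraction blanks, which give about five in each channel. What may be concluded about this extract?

Let's start with how crowded the droplets are. Even if all 500 copies enter our 20,000 droplets, we have only 0.025 copies per droplet, so about 97.5% contain no Gram-positive template. We are far from saturation, and the count is about a hundred times the blank. With a few hundred positive droplets, counting error is roughly 5%.

Now, both targets share primers, so could the Gram-positive DNA be hiding a Gram-negative signal? A droplet of about a nanolitre holds roughly 200 million molecules of each primer, and these can run low within 40 cycles. But each droplet has its own supply, so competition matters only where both templates land together. That happens to at most about 2.5% of Gram-negative molecules. If there were 50, we would lose about one, even if they lost every contest. Hiding a real population would require most droplets to be occupied, which means tens of thousands of copies.

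We should also consider whether one probe inflates the other's count through cross-binding or spectral spillover. If even 5% of the Gram-positive droplets crossed the HEX threshold, we would see about 25 extra copies against a background of five, and we see no excess. In the other direction, five Gram-negative copies cannot supply 500 FAM counts, and the positive controls show us where each true cluster belongs.

So we can conclude that this extract contains Gram-positive bacterial 16S DNA well above background, at about 500 copies per microlitre, since 1 µl went into the reaction. Gram-negative DNA is not detected above the blank, although a few copies per microlitre could go unnoticed. These are gene copies, usually several per genome, and they do not by themselves establish live organisms or peritonitis, but the Gram-positive typing stands.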